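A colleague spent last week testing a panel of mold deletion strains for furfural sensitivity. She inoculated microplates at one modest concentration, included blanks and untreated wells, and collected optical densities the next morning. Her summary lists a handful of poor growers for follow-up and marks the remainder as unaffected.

The label "unaffected" is premature. Some deletions reveal their furfural sensitivity on agar while behaving normally in liquid, though their frequency is uncertain. She should rerun the entire panel both ways, in independent triplicate, adding a dose that severely slows wild type. Germination counts, lag and hyphal extension each deserve their own column. Extension should be measured over days, after recovery, and expressed as treated over untreated rate relative to the same ratio in wild type. Only strains that show no reproducible sensitivity in both assays can be set aside.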